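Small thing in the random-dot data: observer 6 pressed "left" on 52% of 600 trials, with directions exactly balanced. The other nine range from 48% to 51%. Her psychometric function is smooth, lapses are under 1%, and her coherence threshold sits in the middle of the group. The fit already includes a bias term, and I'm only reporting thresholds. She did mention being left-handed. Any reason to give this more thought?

No, that's ordinary sampling variation. With 600 trials, the standard error for an unbiased observer is at most about 2 percentage points, and 52% is only 12 extra "left" responses. Even if she has a slight real preference, from handedness or anything else, your bias term already accounts for it. Keep her in and report the thresholds as planned.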